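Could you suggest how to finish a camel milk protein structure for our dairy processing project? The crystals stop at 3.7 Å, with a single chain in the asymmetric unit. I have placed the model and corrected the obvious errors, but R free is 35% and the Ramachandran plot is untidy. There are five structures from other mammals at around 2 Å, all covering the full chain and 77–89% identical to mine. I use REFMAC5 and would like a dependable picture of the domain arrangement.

Start by putting MAKE HYDROGEN NO in every script. With untidy geometry it is tempting to include riding hydrogens, since they supply steric information at no cost in parameters. Yet in REFMAC5 at worse than 3 Å they usually leave R free about half a percentage point higher, and occasionally well over a point. Nobody has established why.

Leave the X-ray weight automatic too. A small fixed value feels cautious but typically costs a few tenths of a point, and resolution will not tell you which value to choose.

1. Your five homologues all meet the minimum of 75% identity and coverage, though those above 85% identity are preferable. Order them by the sum of global and local r.m.s.d. to your model, and make restraints with ProSMART.
2. Refine for 40 cycles with those restraints and jelly-body switched off. Enter EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2.
3. Take the resulting coordinates, remove the external restraints, and do 20 jelly-body cycles at sigma 0.01. Keeping the runs separate lets the homologue guide the model first and your data adjust it afterwards.
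4. Do this with the closest one, two and three homologues, the most different one, two and three, and the whole set. Also try backbone hydrogen-bond restraints and jelly-body restraints alone.
5. Keep the run with the smallest Q = R free + c × (best MolProbity percentile − its percentile). Calculate c as the spread of R free divided by the spread of percentiles, using zero if the percentiles all match.
6. Confirm that the Ramachandran statistics improve, and rebuild where difference maps call for it. If progress stalls, redo molecular replacement with another conformation.

Hope for a drop of two or three points, remembering that picking a winner flatters R free slightly. The hydrogen advice concerns R free and may not hold in newer versions, so if clashes persist, compare otherwise identical runs with and without them.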